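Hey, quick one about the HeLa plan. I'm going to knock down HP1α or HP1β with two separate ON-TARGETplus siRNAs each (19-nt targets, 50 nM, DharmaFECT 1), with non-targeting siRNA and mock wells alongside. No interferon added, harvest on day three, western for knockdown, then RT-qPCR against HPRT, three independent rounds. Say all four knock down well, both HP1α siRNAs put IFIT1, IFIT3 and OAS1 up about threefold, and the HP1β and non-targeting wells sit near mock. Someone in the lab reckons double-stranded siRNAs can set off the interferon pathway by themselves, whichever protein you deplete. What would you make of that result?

siRNAs can do that, so the question is whether it would produce your pattern. The usual triggers are duplexes longer than about 30 bp, 5′ triphosphates from in vitro transcription, and certain sequence motifs sensed by TLR7 or TLR8. Yours are short, synthetic and chemically modified, and HeLa cells have little TLR7 or TLR8 activity.

More decisively, your non-targeting and HP1β wells get the same sort of duplex at the same 50 nM in the same lipid, and they stay near mock. The HP1β knockdown shows that those duplexes really entered the cells and engaged the silencing machinery. A general response to double-stranded RNA would have raised the genes there too. A sequence-specific effect would need two different HP1α siRNAs each to be stimulatory, to about the same degree, while none of the three other duplexes was. That is a poor explanation next to the one thing the pair share, which is their target.

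So, with the pattern holding across three rounds, I'd take it as a real consequence of losing HP1α. It normally keeps basal IFIT1, IFIT3 and OAS1 expression down in HeLa cells, whether at the genes themselves or further upstream, and depleting it raises them about threefold without added interferon. Comparable depletion of HP1β doesn't do this. Go ahead with the plan as it stands.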